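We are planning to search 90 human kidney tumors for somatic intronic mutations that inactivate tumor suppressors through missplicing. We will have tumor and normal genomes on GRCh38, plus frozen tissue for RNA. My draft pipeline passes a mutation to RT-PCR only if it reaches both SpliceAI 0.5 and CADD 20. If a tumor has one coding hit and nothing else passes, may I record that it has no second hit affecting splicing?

No, because you need to examine branchpoints separately. For human germline substitutions and small deletions at branchpoints within about 40 nucleotides of the acceptor, each of those thresholds excludes most known pathogenic variants. Severe disruption occurs even at a SpliceAI score of zero. The size of the loss in tumors is unsettled, so regard low-scoring somatic branchpoint mutations as unresolved.

Send the quality-checked somatic VCF to BPHunter ahead of both filters. Gather substitutions and deletions at positions −2 to 0 of mapped branchpoints situated 3–100 nucleotides before acceptors, and keep BPHunter scores from 3 upward. Rank motif-wide deletions and changes at 0 or −2 highest, particularly at an intron's only branchpoint when it matches the consensus and has several supporting sources.

Nonsense-mediated decay can deplete the abnormal transcript, so follow a strong candidate with exon trapping if the tissue result is negative. Begin with branchpoint mutations in suppressors that already carry a coding hit, and assay exon skipping and intron retention against matched normal kidney and tumors lacking the mutation.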